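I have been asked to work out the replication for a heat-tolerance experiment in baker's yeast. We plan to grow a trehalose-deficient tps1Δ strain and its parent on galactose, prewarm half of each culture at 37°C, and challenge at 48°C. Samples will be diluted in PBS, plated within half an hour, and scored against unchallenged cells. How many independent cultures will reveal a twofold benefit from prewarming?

Before calculating anything, I notice that the cells have to live through a transfer that nobody counts as a treatment. Cells respond to such routine steps, and the response gets booked as biology. Primary blood vessel cells, for instance, can seem poor at expressing a plasmid, probably because the delivered DNA sets off defences that suppress it.

My equivalent of the delivery is the half hour in buffer. If heated cells die there more readily than unheated ones, survival reads low. If prewarming changes that fragility, I could invent a benefit or miss one. More cultures would only make me more confident of the wrong number.

I have grounds for suspicion, though no proof for this species: *Candida albicans* tps1Δ cells die in PBS, apparently of hypoosmotic shock, and normalization removes the loss only if both samples lose the same fraction.

So a pilot comes first. I will dilute both strains, with and without prewarming and challenge, into PBS, fresh medium and 1 M sorbitol, hold for 30 minutes, and divide each count by its medium count. I will use sorbitol throughout if it recovers cells well, and set the replicate number from the variation between cultures handled that way.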